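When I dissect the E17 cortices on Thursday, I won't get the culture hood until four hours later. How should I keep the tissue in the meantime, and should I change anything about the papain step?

Keep the cortices as intact pieces in cold Hibernate-E with 2% B-27 and 0.5 mM GlutaMAX. E17 tissue tolerates four hours well, and the papain step doesn't need to change.

1. Dissect promptly in ice-cold calcium- and magnesium-free HBSS with 10 mM HEPES, removing the meninges as you go.

2. Transfer the cortices to a sterile, capped tube with about 2 mL of holding medium per brain. Fill the tubes in a hood the day before, and add penicillin and streptomycin if you're dissecting on the open bench.

3. Hold them on ice or at 4 °C in the dark. Leave mincing and digestion until you have the hood, because dissociated cells keep less well.

4. About 20 to 30 minutes before your slot, warm and activate the papain with cysteine. Wait until you're sure of the hood before adding tissue.

5. Let the pieces settle and rinse once or twice with HBSS to remove the B-27 protein. Digest as usual, typically with 20 U/mL papain for 15 to 20 minutes at 37 °C. Include DNase I at about 100 U/mL to prevent stringy clumps.

6. Stop with ovomucoid inhibitor or your usual serum medium, rinse, and triturate gently about ten times without making bubbles. Leave stubborn fragments behind.

7. Count with trypan blue and plate at your normal live cell density. Viability should be around 85% or better. If there is much debris, spin at 200 g for five minutes and resuspend first.

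If you can't get Hibernate-E by Thursday, ice-cold HEPES-buffered HBSS with about 30 mM glucose is reasonable for this interval, though yield may be a little lower. Avoid holding in Neurobasal or bicarbonate-buffered DMEM, which turn alkaline in room air. Coat and wash the plates on Wednesday, and equilibrate the plating medium in the incubator while you wait.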